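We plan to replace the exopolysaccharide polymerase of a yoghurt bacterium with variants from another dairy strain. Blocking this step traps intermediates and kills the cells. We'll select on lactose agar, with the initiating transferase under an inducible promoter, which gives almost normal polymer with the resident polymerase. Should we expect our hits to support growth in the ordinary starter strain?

You'd be inferring full competence from a possibly lenient test, and such tests overlook partial defects. Worm lamin mutants, for instance, can wash out of nuclei normally yet fail to relocate inside them, perhaps because washing out needs less phosphorylation.

Induced initiation might similarly let a sluggish polymerase survive, inflating your count of useful hits. Flippase variants selected this way often fail at native expression. For polymerases that's only a suspicion, but allow for most failing. Your almost normal yield comes from an efficient enzyme, and doesn't show how much harder life will become for a weak one.

Test every hit at the polymerase's own locus in the starter strain, with native initiation and an inducible resident polymerase kept on during construction. Plate dilutions with and without inducer. True replacements should grow on both, and still make polymer once you delete the inducible copy.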